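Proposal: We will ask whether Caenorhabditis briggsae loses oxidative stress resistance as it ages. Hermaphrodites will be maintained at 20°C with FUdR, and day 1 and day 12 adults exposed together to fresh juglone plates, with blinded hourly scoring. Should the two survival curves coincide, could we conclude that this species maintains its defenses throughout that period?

Review: The claim concerns a whole interval, but the observations come only from its edges. Anything that goes up and comes down passes through the same value twice, so matching endpoints are compatible with large changes in between.

There is reason to suspect this here. In C. elegans, acute juglone resistance can peak around day 3, and day 1 adults can survive worse than day 12 adults. If C. briggsae has a similar hump, you might catch it once on each slope and report stability in animals that have been declining for over a week. Equal survival also needn't mean equal defenses, since uptake might vary with age, although this is untested for juglone. The C. elegans findings differ among laboratories, and whether they extend to your species needs checking.

As written, you could conclude only that these two ages survive similarly in this assay. Day 1 cannot safely represent youth by itself. Please pilot the dose, then add days 3, 5 and 8, with at least three biological replicates of twenty animals per age on a shared plate batch. Report decline from the observed maximum. Include chronic paraquat and heat, allowing each its own peak, and claim maintained resistance only if all the profiles stay level.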